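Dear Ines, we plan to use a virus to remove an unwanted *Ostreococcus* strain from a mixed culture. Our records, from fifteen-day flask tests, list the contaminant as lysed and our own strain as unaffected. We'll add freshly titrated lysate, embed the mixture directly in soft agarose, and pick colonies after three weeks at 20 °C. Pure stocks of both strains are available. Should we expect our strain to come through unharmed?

I wouldn't fret about the lysate having faded in storage, as you are titrating it fresh.

What catches my eye is that survival was established in one setting and will be needed in another. Being unharmed under test conditions is no guarantee once those conditions change, and the original records cannot tell you whether the change matters.

Your evidence comes from flasks, but the selection will take place in a gel. Your strain may well survive, yet it could be attacked along with the contaminant. You might then blame poor plating, or pick a few atypical survivors and take them for the original.

In *Ostreococcus*, some strains that show no lysis in liquid are cleared by the same virus in soft agarose. More rarely it goes the other way. We don't know why, so I can't predict your pair. Test both pure stocks in both formats first, with matched lysate, starters, light and temperature. Spot duplicate 3 µl drops on growing cells in 0.15% agarose and read at seven days. Alongside, follow liquid cultures at 10^6 cells and 10^7 particles per ml for fifteen days. Enter the outcomes by format, and do the selection only in one where the contaminant lyses and your strain shows no damage.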